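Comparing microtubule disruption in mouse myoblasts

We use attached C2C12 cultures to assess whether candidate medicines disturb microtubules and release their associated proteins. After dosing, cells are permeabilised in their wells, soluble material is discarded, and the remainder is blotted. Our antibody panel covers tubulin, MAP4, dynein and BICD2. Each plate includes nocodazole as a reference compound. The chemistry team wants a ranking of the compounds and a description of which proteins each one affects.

Rank disruption by tubulin loss, supported by MAP4, and report dynein and BICD2 separately. Averaging the panel could hide an active compound. Nocodazole can raise residual dynein, dynactin, BICD2 and LIS1, apparently by sending them to the nuclear envelope, which stays in the well. Each band's change is thus recruitment to other insoluble structures minus release from microtubules.

1. Calibrate the reference by staining tubulin, starting at 6 µM nocodazole for one hour. Expect a few resistant fibres. Add vehicle wells for a baseline and taxol wells (6 µM, 30 minutes) for stabilisation.
2. Match cell density across wells, because cell-cycle stage may influence recruitment.
3. Remove soluble protein with 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Allow five minutes at 4°C, then solubilise the remainder in 8 M urea.
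4. Load equal cell equivalents and calculate log2(compound/vehicle) across replicates. Require the reference to lower tubulin and MAP4. Dividing by a rising dynein band would manufacture losses.
5. Interpret each direction. Joint dynein and BICD2 gains suggest relocation. MAP4 loss alone does not prove disassembly, because taxol also displaces it. An unchanged band may conceal weak binding lost during washing.
6. To extend the panel, mix isotope-labelled residues equally and order normalised ratios by nocodazole depletion. Accept proteins until microtubule annotation enrichment vanishes for ten successive sliding windows of ten, which limits background hits.
7. Stain dosed and vehicle wells, both intact and extracted, to identify what holds each protein. Begin with the nuclear rim for anything that increased.

Dynein and LIS1 recruitment has independent support, but the fractionation evidence is from one human line, and BICD2 movement is partly inferred. Use the reference wells to establish whether, and how strongly, mouse myoblasts respond.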